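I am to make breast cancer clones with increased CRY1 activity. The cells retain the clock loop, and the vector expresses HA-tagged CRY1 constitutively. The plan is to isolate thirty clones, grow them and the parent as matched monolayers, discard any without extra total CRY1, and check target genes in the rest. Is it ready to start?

Culture format can shift CRY1, but matched monolayers take care of that. What bothers me is discarding on appearance before any independent test, since unusual positives then never get a hearing. Claudin-23, a junction protein, can run far above its predicted size, probably as a complex, so people who inspect only the expected position call it absent.

My expected position is "above parental". Although the evidence is sparse, total CRY1 can lie below that in a clone with tenfold more mRNA and repressed targets, probably because CRY1 suppresses its own gene and the PER proteins that preserve it. I could throw out exactly what I was asked to make.

So it isn't ready. I'll delete the protein requirement altogether, even as a first pass. Every clone with a full-length HA band, faint or strong, gets DBP qPCR against parental and empty-vector cells. I'll keep those whose repression repeatedly exceeds the scatter among controls.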